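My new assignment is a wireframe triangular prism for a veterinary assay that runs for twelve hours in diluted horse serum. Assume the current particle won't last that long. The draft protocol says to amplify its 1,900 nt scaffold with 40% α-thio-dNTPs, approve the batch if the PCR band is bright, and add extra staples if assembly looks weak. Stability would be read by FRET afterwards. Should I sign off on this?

Not as written, because a bright band only tells me that the strand was made. Small wireframes can fold less efficiently at 35% substitution or more, and can survive serum less well than at 20%. The survival loss probably reflects misfolding, though it might be weaker particles separating in low magnesium. I can't rely on extra staples either, since doubling the tenfold excess doesn't visibly help folding at 20% or 35%.

The benefit of 20% is known for a pentagonal bipyramid in mouse serum, where it can roughly double the ten-hour intact fraction over unmodified scaffold. With my prism in horse serum, I should treat 40% as a risk and 20% as a starting point.

I'll replace 0%, 20% and 35% of each dNTP and compare folding by gel. Then I'll incubate replicates for twelve hours in horse serum and matched nuclease-free buffer, reading FRET with donor-only controls and a final DNase digestion. If nothing protects enough, I'll try a coating or crosslinking. For now, I'm changing the draft to 20% and making approval depend on folding and survival.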